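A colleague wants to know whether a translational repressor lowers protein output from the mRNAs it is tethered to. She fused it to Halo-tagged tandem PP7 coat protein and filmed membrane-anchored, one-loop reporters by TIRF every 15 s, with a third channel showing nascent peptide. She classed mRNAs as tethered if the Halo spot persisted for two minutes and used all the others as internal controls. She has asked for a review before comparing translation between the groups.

The groups need redefining first. Tandem PP7 usually stays on one loop for just three or four seconds in cells, despite its tight binding in vitro, and fresh molecules keep replacing it. Her two-minute rule would place most working reporters among the controls, which could hide real repression. The few that pass may carry aggregates. Forgiving gaps would only disguise separate visits as one.

She should reacquire with about 100 nM Halo ligand, taking frames every 2 s for 5 min. Any mRNA with at least one colocalisation of 8 s or longer counts as recruiting. Roughly half of one-loop reporters may qualify. Because the remainder can still receive shorter visits, a loopless reporter is the safer control. Three or more loops would increase recruitment.

Any repression should be described as the effect of intermittent tethering. The repressor could alter residence, so she should measure it separately with one loop, 1 nM ligand and frames about 0.3 s apart, omitting the 8 s rule. A laser-power series and a weaker loop will test whether vanishing spots reflect dissociation.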